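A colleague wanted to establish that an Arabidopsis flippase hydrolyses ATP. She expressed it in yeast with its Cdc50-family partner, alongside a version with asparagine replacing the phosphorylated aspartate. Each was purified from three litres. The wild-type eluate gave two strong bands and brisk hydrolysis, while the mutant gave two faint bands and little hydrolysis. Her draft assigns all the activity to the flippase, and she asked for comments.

The faint bands undermine this conclusion. With so little complex in the mutant eluate, any contaminating ATPase that travels with it is scarce too. Hydrolysis would fall whichever protein was responsible.

Replacing that aspartate can severely depress expression of both subunits, as it does in yeast Drs2p–Cdc50p. That precedent is qualitative and concerns one complex, so she should check her own by blotting equal amounts of membrane protein for each subunit. If both are already low, adjusting the purification will not recover them.

The most useful change is a new control. She should align her protein with Drs2p, find the actuator-domain glutamate corresponding to E342 and replace it with glutamine. In Drs2p, this prevents dephosphorylation while preserving yield and partner binding. She can verify recovery by running eluates from equal culture volumes against dilutions of wild type.

She should then assay each preparation with and without its activating lipid and attribute only the difference to the flippase. A convincing mutant will have normal amounts of both subunits, similar background hydrolysis and no lipid response.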